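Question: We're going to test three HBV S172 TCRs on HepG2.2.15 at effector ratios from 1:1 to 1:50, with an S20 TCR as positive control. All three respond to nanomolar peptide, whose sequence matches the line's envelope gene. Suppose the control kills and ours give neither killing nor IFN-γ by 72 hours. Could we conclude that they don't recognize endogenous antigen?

Best answer: Most people would first suspect a genotype mismatch, but your sequences agree.

What remains is that your only target would be certified by a different epitope. A cell can display one part of a protein amply and another too sparsely to detect, so when all receptors against one part fail together, the target is in question.

Your control would prove S20 presentation alone, and you could be discarding three working TCRs. An S172 TCR can miss HepG2.2.15 yet kill infected HLA-A2-expressing HepaRG. Little envelope and modest avidity may account for this, possibly with cell background, though few TCRs have been studied.

So no, that result wouldn't justify rejection. Put two more targets in the same experiment: HLA-A2-expressing HeLa transiently transfected with S, for a different background, and HepG2-SML, for more envelope. Include antigen-negative versions of both. Once any S172 TCR responds specifically on a target, you can drop those that fail there.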